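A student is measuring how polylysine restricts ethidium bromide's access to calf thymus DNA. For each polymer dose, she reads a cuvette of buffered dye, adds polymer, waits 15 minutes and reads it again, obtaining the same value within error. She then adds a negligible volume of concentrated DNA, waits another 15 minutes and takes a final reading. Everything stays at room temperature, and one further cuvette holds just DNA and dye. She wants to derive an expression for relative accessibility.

Each final reading, S, is background fluorescence plus the extra light from dye intercalated in DNA. When a polymer quenches ethidium, that background falls below the dye-only value, B, and a separate polymer-plus-dye blank must be subtracted at each dose. Here, adding polymer before the DNA left every reading unchanged, so the background remains B. The DNA therefore contributes S − B, compared with D − B in the polymer-free cuvette that reads D. Their ratio gives the ordinary expression, which she can use as it stands: relative accessibility = 100 × (S − B)/(D − B).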